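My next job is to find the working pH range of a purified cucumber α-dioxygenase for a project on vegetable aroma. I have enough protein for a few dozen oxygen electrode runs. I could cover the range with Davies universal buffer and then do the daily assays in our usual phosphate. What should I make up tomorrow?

One mixture sounds tidy, but purified CalDOX and LepDOX, the cyanobacterial counterparts, show only weak activity at pH 7 in Davies buffer despite being near maximal across pH 6–9 in suitable single buffers. They also run much slower in 0.1 M phosphate than in pH-matched acetate or Tris. I can't assume cucumber follows suit, so I'll compare our phosphate with 0.1 M Tris–HCl at pH 7, changing nothing else. Tomorrow I'll make separate 0.1 M acetate (pH 4–6), Tris (7–9) and glycine (9–10), with Tris–HCl at pH 7 as my daily default.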